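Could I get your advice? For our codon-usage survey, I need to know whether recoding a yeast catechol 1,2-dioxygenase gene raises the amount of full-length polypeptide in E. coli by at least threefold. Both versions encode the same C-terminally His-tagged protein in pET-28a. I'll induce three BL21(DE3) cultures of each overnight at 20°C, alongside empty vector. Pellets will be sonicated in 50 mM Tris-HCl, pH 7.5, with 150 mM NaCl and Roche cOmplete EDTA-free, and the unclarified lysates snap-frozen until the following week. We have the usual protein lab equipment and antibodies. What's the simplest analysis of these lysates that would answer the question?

Since both genes encode the same protein, antibody recognition, dye binding and transfer should be identical, and a signal ratio can stand for an abundance ratio. What needs thought is whether recoding changes anything else that your measurement would confuse with yield.

It could change folding. Faster translation may send more protein into inclusion bodies or outrun iron loading, so a catechol activity assay or a cleared supernatant could hide a real increase. Your unclarified lysates retain both soluble and insoluble material, though, and heating in SDS makes that distinction irrelevant. Any activity lost through freezing is equally unimportant, while appreciable proteolysis is unlikely in a week frozen with inhibitors.

Recoding could also change the fragments produced. Prematurely terminated chains will lack the C-terminal tag, but an internal start site present in only one sequence would give a shorter tagged product. A dot blot would count that, whereas a gel separates it from the full-length band, with empty vector identifying host background. Finally, the two sets of cultures may reach different densities overnight. Loading equal total protein deals with that well enough for a threefold threshold, and gives you yield as a share of cellular protein.

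I would run an anti-His western on the whole lysates. Coomassie alone could serve if both bands were strong, but the native gene's product may be lost among host proteins, and that is your denominator. Thaw and mix each lysate thoroughly so that settled material is sampled, heat an aliquot in reducing SDS buffer, and run all six with the empty vector on one gel. The one precaution worth taking is to include threefold and ninefold dilutions of each recoded sample, because saturated bands compress differences. If the full-length band in the threefold dilutions matches or exceeds the undiluted native bands across your replicates, the recoding meets your criterion. I am confident this will settle it unless the true increase lies very close to three, in which case report it as borderline.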